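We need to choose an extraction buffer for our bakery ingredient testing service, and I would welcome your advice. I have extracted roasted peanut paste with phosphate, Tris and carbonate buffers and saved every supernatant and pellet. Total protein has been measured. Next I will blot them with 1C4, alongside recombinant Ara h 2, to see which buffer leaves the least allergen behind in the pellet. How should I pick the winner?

Most people would start with a non-reducing blot to spare the disulfides, then trust any empty pellet lane because the standard worked. That could make a poor extraction look complete. Unlike the recombinant, Ara h 2 from roasted peanuts can escape 1C4 altogether when unreduced.

Bring pellets and supernatants to 75 mM DTT in SDS loading buffer, heat at 95 °C for 10 minutes, and load equal proportions of each. Confirm that the supernatants show the 16–18 kDa doublet. Only then favor the buffer with the faintest pellet signal, without calculating amounts from the recombinant band.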